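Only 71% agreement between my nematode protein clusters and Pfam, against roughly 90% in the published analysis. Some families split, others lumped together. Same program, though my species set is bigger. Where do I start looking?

Start by running only the paper's species with its settings and Pfam release. If you get about 90%, your added species are responsible. Otherwise, suspect the scoring or settings.

1. Check the added proteomes. Fragments split families and fused gene models join them, so keep one isoform per gene and compare agreement by species.
2. Match the scoring. Counting Pfam clans versus families, or treating multidomain and unannotated proteins differently, can shift agreement considerably.
3. Check the BLAST hit limit. More species can saturate it and split large families, so raise it well above your largest family's size.
4. Retune the clustering granularity, and require about 60% alignment coverage to reduce lumping through shared domains.

Inspect the worst few clusters first, since expanded families such as chemoreceptors can dominate the score.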